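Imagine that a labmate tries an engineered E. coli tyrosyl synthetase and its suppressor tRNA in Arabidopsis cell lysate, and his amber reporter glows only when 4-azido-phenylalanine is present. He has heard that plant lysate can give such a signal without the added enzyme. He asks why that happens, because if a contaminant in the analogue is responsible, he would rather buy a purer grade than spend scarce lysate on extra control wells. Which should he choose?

The cause has not been established. The effect occurs in tobacco BY-2 lysate with this tRNA and 5 mM analogue. Host synthetases may load the analogue itself, or they might load an impurity or a reduction product such as 4-amino-phenylalanine. A purer bottle would address only some of those possibilities, so buying one cannot make his comparison safe. Whether Arabidopsis lysate behaves similarly is something his own wells must tell him.

He should choose the wells, which give an answer whatever the mechanism. His present comparison removes the analogue, and with it any background that needs the analogue, so it cannot single out the enzyme.

Have him run the complete mixture (C), the same mixture without synthetase (H), a no-analogue reaction and an amber-free reporter (R) side by side. He should subtract a template-free blank and compute (C − H)/R. An H at blank level would vindicate his first reading, while a higher H is signal the enzyme cannot claim. He should keep his current bottle, spend the lysate and credit the synthetase with whatever gain repeats.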